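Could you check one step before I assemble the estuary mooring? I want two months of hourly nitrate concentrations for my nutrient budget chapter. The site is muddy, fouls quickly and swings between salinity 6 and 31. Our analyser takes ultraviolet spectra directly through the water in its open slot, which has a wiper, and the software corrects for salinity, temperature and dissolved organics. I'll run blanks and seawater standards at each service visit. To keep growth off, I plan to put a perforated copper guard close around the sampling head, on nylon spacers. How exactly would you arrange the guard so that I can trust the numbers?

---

A copper guard is a normal companion to an ultraviolet nitrate analyser, and I would expect it to help. Is there a route by which it could corrupt the readings instead?

Could copper consume the nitrate? Analytical reduction uses copper-coated cadmium with close contact in a column. Plain copper in oxygenated estuary water is a poor nitrate reductant. Your sample also passes freely through an open slot, without sitting in a metal intake. I dismiss that risk.

Could dissolved copper absorb ultraviolet light? Yes, its complexes can, and the software isn't designed to remove them. But they would need to build up to roughly micromolar levels to matter. Tidal flow through open perforations should keep the effect small beside typical estuarine nitrate. There are also no reagents for copper to disturb.

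What about galvanic corrosion? The nylon spacers break the circuit, provided the bolts don't bridge it. And the salinity swing? It changes bromide absorbance considerably, but your correction addresses that, and your blanks and standards will reveal drift.

That leaves mud. Could the guard become a settling cup? It could with fine mesh or a closed bottom. The wiper cleans the windows but cannot empty a cage. That seems to me an ordinary mounting matter.

I am fairly confident you can go ahead as planned. Mount the head roughly horizontally, well clear of the bed, with the slot turned so that sediment falls out. Centre the guard on its spacers with insulated fasteners, about one to two centimetres beyond the wiper's full sweep. Use holes around a centimetre wide, lined up with the slot for both flood and ebb, and leave the underside open. Those dimensions are practical starting points. Run the wiper once after assembly, and brush the holes clear at each service visit.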